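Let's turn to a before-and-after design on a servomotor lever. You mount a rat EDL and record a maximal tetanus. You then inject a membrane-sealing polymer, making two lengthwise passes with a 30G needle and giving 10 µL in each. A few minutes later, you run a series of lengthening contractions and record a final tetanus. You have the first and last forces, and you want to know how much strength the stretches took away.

That last number comes from two injuries in succession. First the needle went through the muscle, and then the lever stretched it. You might dismiss so fine a needle, but two passes can cost about 30% of maximal force. They do that dry, and this much saline adds nothing you can detect.

So imagine the stretches did no harm whatever. Divide last by first, and you could still get 0.7 and call it stretch injury.

What should you do? Record a new baseline after injecting, at 100–200 Hz, because twitches may hide the damage. Divide final force by that baseline, and compare polymer with vehicle delivered along identical paths. Your existing two readings cannot separate the injuries. Show absolute specific force too, because a protected muscle may still end up weaker than an uninjected one.

And treat my 30% as provisional, since the evidence is narrow. Run untreated, needle-only and vehicle muscles with the same delays, and you will learn what puncture and fluid each cost on your own rig.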